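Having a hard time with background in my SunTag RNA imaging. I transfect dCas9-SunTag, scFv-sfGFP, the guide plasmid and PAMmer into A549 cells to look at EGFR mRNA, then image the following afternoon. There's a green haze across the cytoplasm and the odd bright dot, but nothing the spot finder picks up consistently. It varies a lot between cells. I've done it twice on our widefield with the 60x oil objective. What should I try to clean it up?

The haze is most likely excess unbound scFv-sfGFP, so lower its expression first. Transient transfection makes far more than a modest number of EGFR transcripts can bind, and uneven uptake of three plasmids explains the variation between cells. Try 5-, 20- and 50-fold less scFv plasmid, cut dCas9-SunTag to about 50 ng per 35 mm dish, and keep the guide near 1 µg. Image the dimmest green cells at both 24 and 48 hours. Check that both proteins carry an NLS, which helps clear unbound label from the cytoplasm.

The occasional bright dots may well be aggregates, so use the scFv-sfGFP-GB1 version if you aren't already. Run scFv alone and the full system with a non-targeting guide alongside. Haze or dots with scFv alone implicate the reporter, while dots appearing with the non-targeting guide implicate dCas9-SunTag. Bear in mind that a free SunTag scaffold is as bright as one bound to mRNA, so a spot alone doesn't prove binding.

If targeting makes no difference, suspect too little guide or weak binding. One U6 cassette may not keep up with strongly expressed dCas9, and unloaded protein collects in nucleoli, so bright nucleoli are a reason to raise guide supply before redesigning spacers. Target three sites along the 3' UTR, each with its own PAMmer, so real transcripts outshine single scaffolds. Put two complete U6 cassettes per site on one plasmid, and compare with one per site, since the number needed varies between setups. Use nuclease-protected, mixed DNA and 2'-O-methyl PAMmers, and try delivering them the day after the plasmids, once the protein is there. EGFR smFISH on the same cells will show how many spots to expect and whether yours coincide with them.

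Your widefield should cope if the objective is around NA 1.4. Use phenol red-free imaging medium, focus on the thin cell edge, and try 50 to 100 ms exposures with stronger illumination, since moving transcripts smear into haze. Set the spot threshold on the non-targeting control.

For lasting consistency, make a stable line with Tet-On dCas9-SunTag and sort for low GFP. Titrate doxycycline so the cytoplasm stays dark without guide, as excess dCas9 leaks out of the nucleus. If spots still don't match smFISH, move to an MS2 knock-in at EGFR, or use smFISH alone if you don't need dynamics.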